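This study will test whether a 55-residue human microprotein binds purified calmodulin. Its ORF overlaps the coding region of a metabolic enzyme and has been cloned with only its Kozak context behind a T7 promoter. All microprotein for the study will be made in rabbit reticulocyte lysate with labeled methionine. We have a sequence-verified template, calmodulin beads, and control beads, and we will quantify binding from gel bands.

We will use the minimal template as built. Omitting native upstream sequence is a concern when an internal ORF is expressed in cells, particularly from plasmids, where ribosomes may bypass its start. Our protein comes entirely from lysate, where short leaders generally work and a long native one can lower output, so no leader comparison is planned. We will confirm a product of the expected size against a reaction without template, incubate equal portions with each bead type, wash, and report bound signal as a fraction of input after subtracting the control.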